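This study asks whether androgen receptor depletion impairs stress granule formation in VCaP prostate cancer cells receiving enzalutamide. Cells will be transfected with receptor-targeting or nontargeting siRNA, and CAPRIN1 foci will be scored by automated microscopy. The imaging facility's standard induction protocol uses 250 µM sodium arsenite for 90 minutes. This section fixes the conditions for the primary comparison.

The facility's protocol is too strong and too long: receptor knockdown only delays assembly, and the difference disappears above about 100 µM or by about 75 minutes. We will instead sensitize cells with 10 µM enzalutamide for 24 hours and start at 20 µM arsenite. Since lines may differ, a 0–100 µM pilot in nontargeting-siRNA cells will identify the lowest dose producing clear granules with enzalutamide and only background without it. We will compare the siRNAs under that combined treatment at 30 and 60 minutes, and check for catch-up at 75.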